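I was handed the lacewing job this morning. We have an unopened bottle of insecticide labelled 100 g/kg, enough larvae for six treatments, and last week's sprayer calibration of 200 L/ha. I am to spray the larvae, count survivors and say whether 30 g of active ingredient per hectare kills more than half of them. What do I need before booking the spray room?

I need the bottle's real strength. If it is a quarter under label, my 30 g/ha becomes 22.5, and the substance looks gentler than it is, however well I weigh and calibrate. An intact seal does not settle that.

I will have three representative portions assayed by validated chromatography against a certified standard, then mix from that result. I will also have each stirred solution sampled at loading and analysed, and weigh sprayed discs throughout. My conclusion will rest on measured g/L × measured L/ha, which must reach 30 g/ha.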